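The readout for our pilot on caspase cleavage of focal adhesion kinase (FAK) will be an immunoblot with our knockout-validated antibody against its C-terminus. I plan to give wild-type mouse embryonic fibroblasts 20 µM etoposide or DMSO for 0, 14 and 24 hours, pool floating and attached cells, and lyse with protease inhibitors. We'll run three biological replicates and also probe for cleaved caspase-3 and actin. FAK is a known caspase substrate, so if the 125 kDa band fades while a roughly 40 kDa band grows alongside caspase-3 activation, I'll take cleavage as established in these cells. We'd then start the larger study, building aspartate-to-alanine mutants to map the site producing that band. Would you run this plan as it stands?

Pooling floating and attached cells means I won't lose the apoptotic population, and time-matched DMSO covers solvent and culture age. Protease inhibitors should limit cleavage after lysis. Actin runs near 42 kDa, so leftover signal could mimic my fragment, but that would appear in the DMSO lanes too and wouldn't explain a growing band.

The knockout validation tells me the antibody recognises products of the FAK gene, though not how they arise. A C-terminal antibody should also see FRNK, the separately expressed C-terminal portion of FAK, which runs at about 41 to 43 kDa. I don't know whether etoposide induces it in these cells, so I can't exclude it by size.

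Etoposide also does much more than activate caspases. It changes transcription, and the resulting cell death can activate calpain, which cuts FAK and can release C-terminal fragments of broadly similar size. Full-length FAK could fade through calpain cleavage or reduced synthesis while caspase-3 is activated in parallel. I would then see exactly my predicted pattern, in all three replicates, without caspases having made that band. FAK being a known substrate makes my reading plausible, but doesn't identify this particular product.

That matters because the next study mutates aspartates. If the band is FRNK or a calpain product, I could build a whole panel with no relevant site to find. Testing caspase dependence now costs only a few lanes. Q-VD-OPh suits this better than z-VAD-FMK, which can also inhibit calpain. Losing the band wouldn't prove direct cleavage, since caspases can act upstream of other proteases, but it would justify using mutants to test that.

I'll add etoposide plus Q-VD-OPh at 14 and 24 hours, with DMSO matched across arms. I'll start the mutants only if the inhibitor suppresses the 40 kDa band and preserves full-length FAK.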